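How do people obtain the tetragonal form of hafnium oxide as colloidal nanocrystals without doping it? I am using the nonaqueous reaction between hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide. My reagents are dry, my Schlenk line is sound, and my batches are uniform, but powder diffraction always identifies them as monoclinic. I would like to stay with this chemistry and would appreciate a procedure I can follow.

**Best answer:** Most people load everything cool, heat gradually, and limit the top temperature, but that route itself leads to monoclinic rods. The likely explanation is that nuclei appear between 200 and 340 °C and grow preferentially in one direction. The mechanism is inferred, although the effect of the heating procedure is reproducible at the following scale.

Bring 10 g of degassed trioctylphosphine oxide to 340–390 °C by itself, under argon in a 100 mL three-neck flask. Have ready a sealed, glovebox-prepared mixture of the two solids, with 2 mmol of each. Drop the whole charge into the rapidly stirred liquid against a counterflow of argon. Use a hood and shield, since flammable, corrosive fumes can evolve quickly. Two hours at temperature is a sensible first try, followed by cooling to about 80 °C and washing with acetone.

Expect rounded tetragonal crystals roughly 3–4 nm across. The hot end of the range retains the phase and makes them a little smaller. Verify your product by diffraction, bearing in mind that tetragonal and cubic hafnia look very similar at this size.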